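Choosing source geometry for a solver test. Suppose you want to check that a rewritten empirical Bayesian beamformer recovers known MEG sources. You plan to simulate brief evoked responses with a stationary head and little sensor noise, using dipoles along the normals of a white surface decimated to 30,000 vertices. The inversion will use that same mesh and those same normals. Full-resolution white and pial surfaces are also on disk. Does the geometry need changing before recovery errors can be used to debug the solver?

The geometry can stay as it is. Orientation deserves attention when this beamformer is applied to clean visual or motor evoked responses from people wearing head-casts. There the brain sets the current directions and the model has to approximate them. Link vectors, drawn between paired white and pial vertices, then improve fit in nearly all participants, while refining the white-surface normals achieves little.

In this test, you set the current directions yourself. The signals are generated along the decimated normals, so those normals are exactly right by construction, however much decimation has distorted the anatomy. Switching only the inversion to links or full-resolution normals would introduce a mismatch and make recovery errors harder to interpret.

If recovery is unexpectedly poor, confirm that simulation and inversion share their vertex order, sensor order, units and lead fields. Then examine the solver's covariance estimation and regularization. Keep the decimated normals in both stages and run the test.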